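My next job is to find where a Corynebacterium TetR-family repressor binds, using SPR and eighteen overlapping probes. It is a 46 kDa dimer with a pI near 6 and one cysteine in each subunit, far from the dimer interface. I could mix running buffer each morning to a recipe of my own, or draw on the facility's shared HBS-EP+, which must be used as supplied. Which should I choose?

The choice matters if the buffer can change the size of the thing being weighed. A response tells me how much material has arrived, so molecules that become tied together can produce large signals at places they barely recognise.

My cysteines are unlikely to pair within a dimer, but that leaves them free to pair between dimers, and the shared buffer contains nothing to prevent it. A MarR repressor with a single cysteine can, once oxidized, light up every tiled probe, probably by forming such multimers. Its specific sites then show only under reducing conditions. That evidence is thin and comes from another family, so for my protein it is a suspicion. Still, I would risk mistaking a repressor with one operator for one that coats the promoter.

I will mix my own, using the HBS-EP+ ingredients plus fresh 1 mM DTT, and use it for the protein dilutions too, starting with the first screen. To settle the suspicion, I will run pre-reduced and untreated protein on the same probes, with and without DTT respectively. If oxidation is masking the site, reduction should leave only a few positives. That comparison comes before any attempt to cure widespread binding by dilution, salt or competitor.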